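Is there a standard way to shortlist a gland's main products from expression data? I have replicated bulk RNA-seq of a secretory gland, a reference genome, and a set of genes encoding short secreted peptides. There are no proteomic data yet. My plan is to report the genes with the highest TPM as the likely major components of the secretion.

That plan can put a scarce peptide near the top. TPM credits reads anywhere on a transcript, and a long 3′ untranslated tail may be deeply covered while the small coding region is nearly empty.

Use mean depth from start codon to stop codon instead. For each library, calculate 1,000,000 × the gene's coding depth ÷ the sum of all genes' coding depths, and sort by the replicate mean. Then look at where every shortlisted gene's reads actually sit. Evidence for this fix is limited, so treat the order as provisional until you have proteomics.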